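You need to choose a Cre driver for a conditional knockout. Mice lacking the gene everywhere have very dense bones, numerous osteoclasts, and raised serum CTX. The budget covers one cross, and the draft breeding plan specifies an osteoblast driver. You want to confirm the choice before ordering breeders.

Ordering now could commit you to the wrong cell type. CTX can more than double while osteoclasts scarcely resorb, and normalizing to TRAcP 5b is unreliable because TRAP secretion may fail too. First culture knockout and littermate osteoclasts on bone, starting from spleen if the marrow is obliterated. Calculate resorbed area per osteoclast for each mouse. Choose an osteoclast driver if the knockout/control confidence interval lies below a margin fixed beforehand from control variability. Favor osteoblasts only if it lies above and calcein labeling shows faster formation. If it straddles the margin, add animals.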